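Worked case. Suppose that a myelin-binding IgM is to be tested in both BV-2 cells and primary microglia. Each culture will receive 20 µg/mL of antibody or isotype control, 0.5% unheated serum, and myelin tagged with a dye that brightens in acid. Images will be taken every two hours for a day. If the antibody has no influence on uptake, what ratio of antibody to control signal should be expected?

Notice that the question specifies what one reagent does, while asking for a number that depends on two. A control is chosen for lacking one property of the test substance, and it keeps all its others. If any of those affects the measurement, the supposed point of no effect shifts.

Call the background-subtracted signals T for the antibody, C for the control and V for cells given only vehicle and myelin. Then T/C = (T/V)/(C/V). An inactive antibody fixes T/V at 1, but leaves C/V open. Were the control to reduce uptake by a fifth, T/C would be 1.25, and the investigator would record a 25% stimulation that never occurred.

Algebra cannot supply the direction of the shift, but experience suggests one: control IgM can depress 24-hour myelin uptake, apparently more in primary microglia than in BV-2 cells. A ratio above 1 would thus be unsurprising. Since this knowledge comes from a single laboratory and product, no fixed correction is justified.

Measure V on every plate, in matched, preservative-free buffer. For each cell type, calculate all three ratios from the areas under the curves, and obtain confidence intervals from their logarithms across at least three independent experiments. Accept stimulation only when the T/V interval exceeds 1, and reserve T/C for deciding whether it is specific.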